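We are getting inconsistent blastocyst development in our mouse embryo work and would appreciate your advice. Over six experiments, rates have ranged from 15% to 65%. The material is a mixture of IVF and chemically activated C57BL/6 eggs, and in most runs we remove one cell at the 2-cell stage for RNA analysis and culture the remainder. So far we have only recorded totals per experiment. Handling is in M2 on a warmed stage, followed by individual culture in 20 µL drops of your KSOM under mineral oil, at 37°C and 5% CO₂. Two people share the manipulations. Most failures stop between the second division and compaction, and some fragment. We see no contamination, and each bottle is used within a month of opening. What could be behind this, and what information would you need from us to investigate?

Our best guess is that the changing mix of embryos explains the swings, since halved parthenotes can fail in KSOM that supports both intact parthenotes and halved IVF embryos. We don't know whether this applies to our KSOM with your strain and drop culture, so record each group separately. Haploid parthenotes, handling differences, and medium lot or oil problems come next.

Run IVF and activated eggs, each intact and biopsied, divided between both operators, comparing your current KSOM with a fresh lot. If only biopsied parthenotes fail, try them in a single-step human IVF medium such as SAGE 1-Step before changing technique. Failure in intact IVF controls points toward culture conditions, so try new oil and verify CO₂ and drop temperature. Meanwhile, equilibrate dishes overnight, limit M2 exposure to about ten minutes, and use aliquots within two weeks.

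Please send lot numbers, storage and supplement details, your activation protocol (including any cytochalasin), biopsy method, and whatever you can reconstruct of each run's composition and operator, so we can assess whether the medium is involved.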